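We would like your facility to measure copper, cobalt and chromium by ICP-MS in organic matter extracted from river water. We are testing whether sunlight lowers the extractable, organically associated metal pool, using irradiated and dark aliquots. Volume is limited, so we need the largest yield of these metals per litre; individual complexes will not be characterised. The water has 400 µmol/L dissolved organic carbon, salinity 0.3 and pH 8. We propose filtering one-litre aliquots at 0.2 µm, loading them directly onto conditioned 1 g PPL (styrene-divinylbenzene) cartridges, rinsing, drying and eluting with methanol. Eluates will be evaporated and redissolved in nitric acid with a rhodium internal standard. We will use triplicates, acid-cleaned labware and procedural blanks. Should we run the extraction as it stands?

I need as much organically bound metal as possible to reach the plasma. Filtration removes particles, which lie outside the dissolved pool anyway. Each litre then carries 4.8 mg of carbon onto 1 g of sorbent, about 0.5% by mass, so overloading is unlikely. Salt is low and is rinsed away, blanks cover contamination, and rhodium tracks drift and suppression.

But will the complexes stick? PPL retains mainly by hydrophobic interaction, and the water is being loaded at pH 8. The carboxyl groups of river humic material will be ionised, so I expect much of it to pass into the waste, carrying its metals. Triplicates and blanks would not reveal that loss. Acidifying to pH 2 protonates those groups and should retain substantially more organic matter.

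Acid opens another exit, though, because protons can displace metals, which then pass through as free ions. Chromium(III) and cobalt(III) complexes exchange ligands slowly and should largely survive brief acidification. Cobalt(II) and weakly bound copper are more vulnerable, although strongly bound copper may persist. So I expect a gain for chromium and probably cobalt, while copper depends on whether better ligand capture outweighs dissociation.

Loading at pH 8 would be justified for preserving native complexes, but these will not be characterised, and the priority is yield. Treating irradiated and dark aliquots identically after exposure still gives a valid comparison of an operationally defined pool. The copper uncertainty is worth a little water to settle.

I would not run it as it stands. I would acidify the filtered aliquots to pH 2 with trace-metal-grade HCl after exposure, immediately before loading. Before committing the full volumes, I would run one scaled-down split at pH 2 and pH 8 to check that acidification does not cost more metal, especially copper, than it gains.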